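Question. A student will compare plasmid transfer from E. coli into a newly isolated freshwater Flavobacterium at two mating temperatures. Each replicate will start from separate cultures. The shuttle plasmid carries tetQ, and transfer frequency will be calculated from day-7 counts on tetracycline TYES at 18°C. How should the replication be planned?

Model answer. Pseudoreplication is not a problem, since every mating has its own starting cultures.

However, the measurement equates surviving a drug with receiving a gene. If other cells survive too, every replicate includes them, and repetition merely makes the wrong number more precise.

Any plasmid-free recipients that grow here would inflate both frequencies, and could hide or mimic a temperature effect.

There is reason to suspect this. In the related F. psychrophilum, tetracycline TYES can yield hundreds of false positives by days 6–7 with a plasmid-free donor, whereas a gentamicin marker gives true transconjugants in 3–4 days and a blank control. The cause is unknown, so neither behaviour can be assumed for this isolate.

Before fixing replicate numbers, run plasmid-free matings at both temperatures, at the real plating density, for the full week. If they stay blank and restreaked candidates yield plasmid, keep tetracycline. Otherwise, test aac(6′)-aph(2″) with gentamicin against the same control, and estimate the variance from confirmed transconjugants only.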